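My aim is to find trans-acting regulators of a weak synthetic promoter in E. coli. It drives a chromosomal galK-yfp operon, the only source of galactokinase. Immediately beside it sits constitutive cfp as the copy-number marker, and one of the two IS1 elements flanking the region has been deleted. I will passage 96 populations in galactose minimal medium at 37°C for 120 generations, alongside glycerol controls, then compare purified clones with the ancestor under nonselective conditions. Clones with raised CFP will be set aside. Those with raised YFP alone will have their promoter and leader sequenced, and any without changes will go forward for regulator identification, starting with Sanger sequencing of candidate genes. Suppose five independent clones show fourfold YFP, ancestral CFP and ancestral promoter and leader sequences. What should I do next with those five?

A fourfold increase in purified clones under nonselective conditions is too large for ordinary measurement noise and unlikely to be a lingering response to galactose. Slower growth or larger cells could raise fluorescence, but either should affect CFP too. With the promoter and leader unchanged, a trans-acting mutation is plausible, provided that ancestral CFP really means one copy of galK-yfp.

Strictly, CFP counts only copies of cfp. Growth on galactose rewards extra galK, and tandem amplification is a common way to raise a poorly expressed enzyme. Deleting one IS1 element removes the easy recombination route, which would have amplified the whole region, marker included. It does not prevent rarer duplications through short repeats or transposition of the remaining element, and their endpoints need not include cfp. The deletion therefore makes amplification less frequent while leaving the kinds that my marker is less certain to report. Once a duplication exists, its long repeats allow rapid expansion to four or more copies.

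How likely is a boundary that separates two adjacent genes? It should be a minority event, but I am selecting in 96 populations for 120 generations, then discarding clones with raised CFP or altered promoters. Those filters retain exactly this class. Nor do I know that my synthetic promoter has any regulator whose mutation could give a fourfold gain. Five independent clones show that the route is repeatable without telling me which route it is.

Four copies of the operon alone would give every observation I have, including normal Sanger reads, because each copy carries the ancestral promoter. I could then sequence candidate regulators indefinitely, or mistake an incidental mutation for the cause. I cannot say that amplification explains all five, but it is too plausible to leave untested.

Before sequencing any candidates, I will measure galK and yfp copy number by qPCR against a distant locus, normalised to the ancestor. Because arrays can collapse without selection, I will take DNA from the same cultures whose fluorescence I measure. Only bright, single-copy clones will go forward for regulator identification.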